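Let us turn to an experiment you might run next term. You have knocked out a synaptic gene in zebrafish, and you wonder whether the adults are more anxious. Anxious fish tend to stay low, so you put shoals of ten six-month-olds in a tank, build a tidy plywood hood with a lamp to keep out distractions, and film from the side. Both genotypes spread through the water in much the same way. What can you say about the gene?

You can say that the mutants swim at normal depths under a hood. But suppose their defect is an overreaction to being out in the open. Your carpentry may have removed the trigger. A line that hugs the bottom in full view of the room can look entirely ordinary under cover. Other lines do something different, looking ordinary in the open and crowding the surface when enclosed.

Could you try both setups on wild types and pick the better one? No, because wild types may barely respond to the change. You have to move the mutants too.

So film each genotype under the hood and uncovered on a central table, with fresh shoals, one tank, one water depth and similar brightness. Give each shoal an average for the top, middle and bottom thirds. Work out mutant minus wild type in each setting, then subtract the enclosed difference from the exposed one. That interaction measures dependence on context.

Our evidence here is narrow, and shelter has not been separated from lighting and background. Running both tells you whether the setting matters for your gene.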